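A glass pipette opened into a neuron slowly exchanges fluid with it. At some rat synapses, this makes the sending cell transmit more strongly, possibly by removing a natural brake on release. Late readings therefore overstate native strength.

In flies, a genetic labelling line can apparently shorten the very nerve branches it reveals, perhaps by harming the cells. A sharper picture would show the same short branches. In both fields, gaining access to a specimen changes it.

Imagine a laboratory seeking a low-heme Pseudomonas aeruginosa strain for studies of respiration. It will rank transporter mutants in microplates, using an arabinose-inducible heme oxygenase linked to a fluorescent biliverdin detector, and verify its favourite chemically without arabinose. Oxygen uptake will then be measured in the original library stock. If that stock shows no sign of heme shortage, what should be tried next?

The candidate would have been chosen while carrying a device that eats what it reports. Like synaptic strength or branch length, its defining trait might belong partly to the method. Indeed, a mutant that is heme-poor with this sensor can be heme-rich without it, although the evidence is limited. The laboratory could be chasing a shortage that its stock never had.

Leaving out arabinose does not supply a sensor-free control: some enzyme is still made, which may be the cause. Before trying more respiration assays, grow plasmid-free mutant and wild type beside their induced and uninduced counterparts, with identical heme supply and harvest time. Measure heme chemically per unit biomass, and keep the candidate only if it falls below wild type in the plasmid-free comparison.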